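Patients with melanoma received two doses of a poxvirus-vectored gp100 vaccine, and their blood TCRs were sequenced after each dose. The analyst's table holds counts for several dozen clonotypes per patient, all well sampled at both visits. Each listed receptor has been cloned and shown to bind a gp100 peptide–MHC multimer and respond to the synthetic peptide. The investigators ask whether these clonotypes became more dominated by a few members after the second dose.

Begin with how the counts arise. Blood contains A cells belonging to the listed gp100 clonotypes, V cells responding to the vector preparation, and B other T cells. A clonotype with n cells has an expected read frequency of roughly f = n/(A + V + B).

Diversity calculated over all such frequencies depends on V as well as A, because expansion in either compartment concentrates the distribution. This is why empty vector can produce about the same fall in bulk diversity as a vaccine, on the order of tenfold in the limited mouse evidence. A weak vector ELISPOT does not establish that V is small, since it tests only selected stimuli and one cytokine. A whole-repertoire claim would therefore require sequenced empty-vector controls, against which very large clones and V/J usage might discriminate better than diversity.

Here, however, every row has verified specificity, and the question concerns only those rows. We can proceed in four steps.

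First, normalize within the table. Its frequencies sum to A/(A + V + B), so dividing each f by that sum gives p = n/A. The vector term has cancelled, however large it was.

Second, downsample each patient's two visits to the same total count within the table and recompute p. Unequal sampling would otherwise bias the comparison.

Third, calculate D = exp(−Σ p ln p). For k equally abundant clonotypes, p = 1/k and D = k, so D is an effective number of clonotypes.

Fourth, calculate log10(D_second/D_first) for each patient, and estimate the mean and its confidence interval. Negative values indicate increasing dominance.

The usual before-and-after comparison thus answers the question without an empty-vector arm. Its conclusion covers the verified clonotypes, and does not extend to gp100-reactive cells missing from the table.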